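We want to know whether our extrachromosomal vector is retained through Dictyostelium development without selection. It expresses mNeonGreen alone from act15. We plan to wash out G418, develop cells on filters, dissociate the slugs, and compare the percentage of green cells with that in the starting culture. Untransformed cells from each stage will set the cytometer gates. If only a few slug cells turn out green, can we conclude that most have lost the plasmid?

Best answer: People will warn you that autofluorescence changes during development, but your stage-matched gates cover that. The larger gap is that you are using a protein as evidence for DNA on both sides of a change in cell state. Cells can keep a gene, and go on expressing it, while no longer letting its product accumulate.

Any slug cell that kept your vector but lost its fluorescence would be scored as plasmid-free. You would overestimate the loss and might abandon a perfectly good vector.

So no, that result wouldn't be enough. In Dictyostelium, mNeonGreen with its C-terminus free, as yours is, can work well in growing cells and then become undetectable in most slug cells. That exposed end may trigger degradation during development. Some labs' results differ, so treat it as a possibility to test.

People making fusions can put mNeonGreen first and the partner after it. You need a fluorophore by itself, so put Achilles into the same vector under the same promoter, and read it with 488 nm excitation and a GFP filter. Develop both lines side by side. Before dissociating them, image about ten whole slugs each at the same settings, and compare their background-subtracted brightness with that of growing cells. If Achilles stays bright where mNeonGreen fades, the fluorophore is implicated, and you should run your retention assay with Achilles.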